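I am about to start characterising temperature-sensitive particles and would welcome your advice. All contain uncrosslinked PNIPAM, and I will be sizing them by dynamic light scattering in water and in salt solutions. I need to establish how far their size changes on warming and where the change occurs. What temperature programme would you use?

Use two. For the size change, read at 25 °C, heat without pausing to 60 °C, and read again, reporting your actual rate. Roughly 13 °C/min works in water. For the transition, step separately from 30 to 36 °C, one degree at a time.

Steps alone fall short because slow heating leaves these particles larger in water, concealing nearly all the shrinkage of magnetite-loaded blends.

In saline or PBS, hot free PNIPAM keeps aggregating for hours. Take those readings promptly at one fixed delay, include a water control, and record the medium and time since heating.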